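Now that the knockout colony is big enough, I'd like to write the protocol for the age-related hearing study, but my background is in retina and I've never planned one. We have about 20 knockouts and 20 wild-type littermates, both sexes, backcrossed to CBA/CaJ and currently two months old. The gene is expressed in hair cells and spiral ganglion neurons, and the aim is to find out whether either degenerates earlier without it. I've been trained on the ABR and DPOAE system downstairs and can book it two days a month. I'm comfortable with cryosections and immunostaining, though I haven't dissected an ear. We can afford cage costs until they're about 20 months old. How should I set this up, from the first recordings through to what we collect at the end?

I'd follow all 40 mice with ABRs and DPOAEs at about 3, 9, 14 and 19 months, then collect both cochleae. At eight to ten mice a day, each round takes two to three months of bookings, so stagger balanced batches by age and stay blind to genotype. Start now, to separate developmental defects from degeneration.

Use ketamine/xylazine (about 100/10 mg/kg) and a heating pad. Test one ear at 8, 16, 32 and, if possible, 45 kHz, from 10 to 80 dB SPL in 5 dB steps. Rising DPOAE thresholds suggest outer hair cell trouble, while a shrinking ABR wave I with normal emissions points to inner hair cells, synapses or neurons. CBA/CaJ mice lose hearing late, so keep the cohort intact, and breed a few extra of each genotype for histology at about 3 and 10 months, to date any cell loss.

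After the final recording, perfuse 4% paraformaldehyde through the cochlear windows, postfix for two hours and decalcify in EDTA for two to three days. Whole-mount the tested ear and stain for myosin VIIa, CtBP2 and GluA2, counting hair cells and synapses at mapped frequencies, since synapses usually go well before neurons. Count inner and outer hair cells separately from apex to base, against the young ears, even if recordings look normal. Aging mice can keep good emissions despite substantial outer hair cell loss, especially apically. Cryosection the other ear through the modiolus for TuJ1 neuron counts. Analyze with a mixed model including genotype, age and sex.

Learn the dissection on spare mice well beforehand, because the base is easily destroyed.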